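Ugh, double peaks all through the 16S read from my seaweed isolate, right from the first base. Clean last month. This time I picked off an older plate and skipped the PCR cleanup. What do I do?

The skipped cleanup is the likeliest cause, because leftover PCR primers let both strands sequence at once.

1. Run the remaining product on a gel. If it's one band, clean it with a column or ExoSAP-IT (15 minutes at 37 °C, then 15 at 80 °C) and resequence with one primer. If there are extra bands, cut out the right one.
2. Restreak today as well, since the older plate could carry a contaminant. If the cleaned product still reads mixed, repeat the PCR from a fresh, well separated colony, with a water control.
3. If that fails, go back to your glycerol stock or restreak twice more, as seaweed bacteria often carry close companions.

Compare the new read with last month's to confirm it's the same organism.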